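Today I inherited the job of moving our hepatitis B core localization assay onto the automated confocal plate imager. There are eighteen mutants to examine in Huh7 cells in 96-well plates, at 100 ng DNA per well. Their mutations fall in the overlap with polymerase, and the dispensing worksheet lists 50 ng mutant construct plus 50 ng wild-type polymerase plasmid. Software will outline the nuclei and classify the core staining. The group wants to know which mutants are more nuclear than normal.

The worksheet needs my attention before the software does. Polymerase expressed from a second plasmid tends to keep core in the cytoplasm, whichever microscope takes the picture. At equal masses I could flatten modest phenotypes, and counting more cells would only make the biased answer more precise.

I want the polymerase-to-core mass ratio, r, under 1:5. Polymerase takes T × r/(1 + r) of the total T, so I must stay under 100/6, or about 16.7 ng. I will provisionally program 12.5 ng polymerase and 87.5 ng core construct, including for wild type.

That boundary is a rule of thumb from one polymerase construct, and I do not know how large the bias is with our promoter. My pilot plate will therefore hold a nuclear mutant at 87.5 ng against 0, 3, 6.25 and 12.5 ng polymerase, with empty vector making up the difference. If its nuclear signal slips as the dose rises, I will use a lower dose.

The pilot also needs wild type at several doses and fixation times. I cannot treat it as the classifier's cytoplasmic standard, because it may be quite nuclear early on or when weakly expressed. Every screening plate will carry its own wild type, matched for dose, time and antibody. Larger parallel wells will provide lysates so I can see whether expression is comparable.

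For the screen itself, each construct gets wells without polymerase, wells with the chosen low dose, and wells with a core-deficient helper if we have one. The unsupplemented wells should be the most nuclear. I will pool enough fields and wells to classify roughly 500 positive cells per coded sample as mainly nuclear, mixed or mainly cytoplasmic, in three independent runs.

A hit must move in the same direction across conditions. I will follow hits with fractionation blots, remembering that these can miss small shifts. Nothing gets a cytoplasmic label until I have looked at its wells without added polymerase.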